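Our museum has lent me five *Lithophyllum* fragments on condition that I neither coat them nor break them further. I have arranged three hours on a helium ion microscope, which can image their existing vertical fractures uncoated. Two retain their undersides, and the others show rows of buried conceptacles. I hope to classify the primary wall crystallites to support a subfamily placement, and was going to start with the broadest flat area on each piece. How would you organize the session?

Primary crystallites in *Lithophyllum* look different from one tissue to another, and changing the beam will not remove that difference. Your broad areas are probably perithallus, whose ragged grains can disguise a specimen with rhomboidal plates. Spend your hours on the hypothallus.

On the two complete pieces, navigate to the basal cells. On the other three, look beside the pore canals for prostrate cells that grew across the conceptacle roofs. At the contacts between these filaments, capture the outermost wall layer, outside the radial rods and lumen lining. Tilt until you see plate faces, since edges look rodlike. Expect thin, packed rhomboids some 0.3–0.4 µm across. Document several cells, label the tissue, and compare only matching tissues.

If a fragment lacks hypothallus, fall back on epithallial and meristem side walls, leaving it undetermined if they are merely grainy. Rhomboids with radial secondary rods favor Lithophylloideae but do not prove it.

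This advice comes from sparse SEM observations that other labs have not always matched, so begin by checking a sequenced specimen on your instrument.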